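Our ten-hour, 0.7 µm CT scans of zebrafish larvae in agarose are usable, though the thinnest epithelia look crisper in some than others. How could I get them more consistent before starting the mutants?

The likeliest variable is slight movement over those ten hours, so I'd standardise mounting first.

1. Use 1% low-melting agarose in a narrow, sealed tube, equilibrate overnight, and allow an hour's warm-up with the beam on.
2. Wrap the tube in a few layers of reflective Mylar, checking rotation clearance, since radiant heat from the nearby source can blur and deform thin epithelia.
3. Acquire five complete two-hour scans, then register and average them, dropping any that blur.
4. Keep larval age, fixation, staining and the delay before scanning constant, since weak contrast also looks soft.

Compare a crisp and a soft scan first. Doubled edges suggest movement, a blurred tube wall suggests mount or scanner drift, and faint but sharp edges suggest staining.

Trial the routine on three or four wild types. The gain from Mylar is uncertain, so scan one wrapped first and unwrapped afterwards. Then alternate mutants with sibling controls so that leftover variation doesn't track genotype.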